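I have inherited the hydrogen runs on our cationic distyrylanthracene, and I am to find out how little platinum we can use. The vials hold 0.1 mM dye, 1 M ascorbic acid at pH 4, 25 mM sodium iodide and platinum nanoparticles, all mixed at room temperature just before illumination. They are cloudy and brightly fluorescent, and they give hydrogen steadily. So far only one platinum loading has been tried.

Could the dye be limiting these runs? Concentrated ascorbate can dissolve this sort of emitter and switch it off when there is too little of a charge-diffuse anion to hold it together. But these vials already contain added iodide, and their cloudiness and glow show that the dye is assembled. An ordinary loading series will do.

I will halve the platinum stepwise, keep everything else fixed, and run triplicates with a platinum-free blank. Then I will plot initial hydrogen rate against loading and choose the lowest loading that retains an acceptable rate.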